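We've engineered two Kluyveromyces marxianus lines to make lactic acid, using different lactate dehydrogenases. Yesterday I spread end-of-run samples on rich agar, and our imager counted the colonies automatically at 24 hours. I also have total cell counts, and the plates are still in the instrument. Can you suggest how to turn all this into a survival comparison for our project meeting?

Counts like yours arise when survivors recover and grow large enough to be photographed, so they reflect speed as well as survival. Product stress can spread colony appearance over five days or so, differently for each line, and the laggard may have many more survivors.

Keep the agar moist and reimage daily for five days or longer, until neither line has gained colonies for two days. Trust that plateau, since the timing is uncertain for this yeast. Present final CFU/mL divided by total cells/mL, with recovery time shown separately.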